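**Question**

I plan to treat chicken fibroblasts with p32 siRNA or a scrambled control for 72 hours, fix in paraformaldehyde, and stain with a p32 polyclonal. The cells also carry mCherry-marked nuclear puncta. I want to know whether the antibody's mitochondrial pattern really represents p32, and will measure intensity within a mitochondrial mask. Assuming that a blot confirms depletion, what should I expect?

**Best answer**

You're inferring protein from binding, which misleads when something keeps probe and target apart. Lipids spotted on a membrane, for instance, can lose their binding signal after blocking, possibly because the blocker sits over them.

Your nuclei could have a similar problem. A p32 antibody can work elsewhere yet miss puncta containing p32. Claiming absence there would require testing it on puncta holding fluorescent p32, with the mitochondrial targeting sequence removed.

But that error needs the hidden pool to bear on your conclusion. You're measuring mitochondria, and whether the puncta stain can't change whether the mitochondrial pattern depends on p32.

Expect that pattern to fade with knockdown if it is specific. Stain both groups together, use identical, unsaturated exposures, and compare background-subtracted intensities as planned.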